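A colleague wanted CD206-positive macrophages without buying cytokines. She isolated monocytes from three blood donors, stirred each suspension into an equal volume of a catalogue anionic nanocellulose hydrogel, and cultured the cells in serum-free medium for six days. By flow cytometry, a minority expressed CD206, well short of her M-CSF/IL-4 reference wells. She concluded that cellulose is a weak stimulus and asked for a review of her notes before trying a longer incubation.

Her conclusion is premature, because the response depends strongly on which anionic group the fibrils carry. Catalogue anionic gel is usually carboxylated. Even at similar stiffness and substitution, expect it to give about half the positive fraction of phosphorylated gel, which can reach roughly four cells in five. Sulfated gel does worse still. Her equal-volume mixing also halved the solids content.

She should repeat the culture with 0.5% (w/v) phosphorylated wood nanofibrils carrying about 0.84 mmol/g of phosphate:

1. Autoclave the gel at 121°C for 15 minutes.
2. Using a positive-displacement pipette, blend one volume of 10× PBS into 19 volumes of gel.
3. Add one volume of concentrated monocytes to 20 volumes of that mixture.
4. Dispense 40–50 µL per well of a 96-well plate and overlay medium to 200 µL.
5. Add 100 µL of medium on day three, then measure CD206 and viability on day six.

Support comes from few donors and one phosphorylated material, so she should check her supply against unstimulated and cytokine-treated cells from each donor.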